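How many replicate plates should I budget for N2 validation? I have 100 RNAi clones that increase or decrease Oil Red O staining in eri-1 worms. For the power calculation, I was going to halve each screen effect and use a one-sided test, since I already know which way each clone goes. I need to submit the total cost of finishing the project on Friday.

Redo the calculation for two-sided tests. Halving is a reasonable planning guess for the many clones that weaken, but it assumes that all keep their sign. A few may act the opposite way in N2, even strongly, and your one-sided test would miss them however many plates you poured. Silencing in eri-1 goes deeper and reaches resistant cells such as neurons, and either difference could change the outcome.

For 80% power at a two-sided alpha of 0.05, plates per group are roughly 16 × (SD / effect)², using the between-plate SD and expected effect in log2 units. Add more for small samples or multiple testing. Budget for both strains in parallel, each with its own empty vector, so that you can spot clones whose confidence intervals fall on opposite sides of zero.

Then reserve money for around five such clones. That allowance is thinly supported, so revise it after your first batch. Each needs an independent repeat, a bacterial dilution series in eri-1 to test depth, and gut versus neuronal knockdown if dilution fails to reproduce the N2 direction.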